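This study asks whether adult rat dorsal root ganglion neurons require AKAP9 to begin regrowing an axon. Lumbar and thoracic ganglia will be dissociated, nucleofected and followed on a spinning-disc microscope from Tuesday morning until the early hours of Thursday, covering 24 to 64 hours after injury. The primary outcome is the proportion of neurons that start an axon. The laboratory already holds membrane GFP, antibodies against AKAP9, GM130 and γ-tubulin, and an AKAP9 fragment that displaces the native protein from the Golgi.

The recordings will use fluorescently marked CRISPR knockout. Although the fragment is at hand, it lowers viability too much for a 64-hour experiment. Dying neurons would exaggerate initiation failure, and survivors might be those expressing little fragment. Good displacement on day one would not exclude either problem. Knockout depends on protein turnover, but in these neurons it acts quickly enough when delivered before plating.

1. We will nucleofect about one million freshly dissociated cells, roughly one rat's yield, per reaction. Each will receive membrane GFP and a BFP-marked Cas9 construct targeting AKAP9, at 0.5–1 µg per plasmid and no more than 2 µg altogether. The medium will be replaced after two hours.
2. Controls will receive a non-targeting guide, and we will test independent AKAP9 guides. GFP-positive, BFP-negative neighbours will give a further comparison.
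3. Parallel dishes will be stained for AKAP9 and GM130 at 48 hours. Existing evidence for depletion is thin, so each guide needs this check, and we will not assume loss by 24 hours.
4. GM130/γ-tubulin proximity ligation will test for lost recruitment. Controls will be fixed at matching times because recruitment is transient.
5. We will acquire frames every 10–20 minutes from 24 to 64 hours, using exposures of about 20–50 ms.
6. A blinded observer will score the first sustained axon. For each animal, the initiation fraction is the number of initiating neurons divided by the number of viable, initially axonless neurons. Deaths and pre-existing axons will be reported separately, and survival must match controls before we interpret a difference.

We expect most controls to initiate and most knockout neurons to remain axonless. Because knockout affects the whole cell, any claim about the Golgi pool will also need fragment experiments, limited to staining at 24 hours and brief EB3 movies near 36 hours. We will draw no conclusions about elongation of existing axons.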